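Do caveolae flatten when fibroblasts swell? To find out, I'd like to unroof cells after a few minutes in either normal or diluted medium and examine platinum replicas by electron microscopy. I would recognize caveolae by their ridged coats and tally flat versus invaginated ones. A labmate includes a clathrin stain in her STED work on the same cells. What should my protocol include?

Your usual replica protocol is enough. Her stain helps when a protein's fluorescence overlaps only some caveolin1 spots, a pattern that does not by itself prove caveolar residence. You will be recognizing the coats themselves, so there is no fluorescence overlap to misread.

Define flat and invaginated in advance, code the images to hide the treatment, and sample several cells per independent preparation. Record both the flat fraction and the number of caveolae per membrane area. Leave out the extra stain and compare the two media directly.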